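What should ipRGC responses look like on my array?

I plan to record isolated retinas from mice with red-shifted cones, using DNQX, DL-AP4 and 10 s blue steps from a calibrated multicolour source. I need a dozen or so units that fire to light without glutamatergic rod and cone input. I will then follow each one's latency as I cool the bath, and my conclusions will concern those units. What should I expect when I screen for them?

Expect most units to lose their light responses as the drugs wash in. A small minority should keep responding, typically with firing that builds slowly and often outlasts the light. Those are the cells you want.

This screen becomes a problem when someone treats it as a census. In retinas like yours it can miss about two thirds of putative ipRGCs, and anyone needing coverage should pilot a drug-free, cone-matched spectral test beforehand and accept units passing either. Results differ between labs, so they would need to check the gain themselves.

You, however, need units that respond without glutamatergic rod and cone input, and you are making no claim about the whole population. Blockade tests exactly that property. The spectral test would add about 30 minutes and more false positives, and its extra units would be ones with no detectable response in the conditions you plan to use.

The ordinary procedure is as follows.

1. Let the retina settle in darkness at your starting temperature.
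2. Add 80 µM DNQX and 130 µM DL-AP4, and confirm that the fast rod and cone responses have gone.
3. Show ten 460 nm steps, each lasting 10 s, with 90 s between them, at 15.7 log melanopsin-effective photons/cm²/s.
4. Measure each unit's peak firing with a 10 s window that slides from onset until 15 s after offset, so that late responses are included.
5. Keep units whose peak exceeds the 10 s pre-step baseline by a t-test at p < 0.0025.
6. Look for a repeatable response in each unit's raster, because some passes can be false. Melanopsin knockouts will let you estimate that share.

A unit that fails may still contain melanopsin, so describe your sample as putative ipRGCs that respond under glutamatergic blockade. Use blockade alone, and keep the drugs flowing while you cool the bath.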